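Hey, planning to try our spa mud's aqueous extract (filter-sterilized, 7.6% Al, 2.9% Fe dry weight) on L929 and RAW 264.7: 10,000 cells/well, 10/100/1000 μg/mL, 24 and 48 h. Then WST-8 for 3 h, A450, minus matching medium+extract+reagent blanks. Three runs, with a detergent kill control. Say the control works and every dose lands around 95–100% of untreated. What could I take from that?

You could conclude that the aqueous extract caused no detectable cytotoxicity in either line at up to 1000 μg/mL over 48 hours, as measured by WST-8. Readings of 95–100% are within ordinary well-to-well scatter and well above the 70% threshold commonly used to call something cytotoxic.

With that much aluminium and iron in the material, I did wonder whether colour or particles could raise A450 and hide some cell loss. For that to happen, the extract would have to add a substantial signal in the cell wells that it didn't add in your blanks. Filtering removes most of the particles that scatter light, and aluminium and iron in mud are mostly in poorly soluble minerals. Any remaining tint, fine colloid or direct reduction of the reagent will also appear in the matching blank and be subtracted.

The flat response helps too. To conceal real toxicity, an artefact would have to replace almost exactly the lost signal across a hundredfold dose range, in two cell lines and at both time points. That is very unlikely, so I would take the readings at face value. The detergent control confirms that the assay registers killing, and agreement across three runs makes a one-off plating error an unlikely explanation.

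Report the mean and standard deviation across the three runs for each dose, line and time, and state whether μg/mL refers to dried extract or starting mud. You won't have an IC50, as it would lie above the tested range if there is one. A fair summary would be: "The filtered aqueous extract did not appreciably reduce the metabolic viability of L929 or RAW 264.7 cells at 10–1000 μg/mL after 24 or 48 h." Those doses would be reasonable to carry into follow-up experiments on these cells.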